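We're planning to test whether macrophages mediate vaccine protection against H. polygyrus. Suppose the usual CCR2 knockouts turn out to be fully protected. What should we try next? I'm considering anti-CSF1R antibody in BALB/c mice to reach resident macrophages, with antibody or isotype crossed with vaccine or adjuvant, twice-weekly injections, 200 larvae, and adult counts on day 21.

Best answer: You would be deepening a defect in tissue maintenance while keeping a damaging challenge and a distant endpoint. The more of a host's coping machinery you remove, the likelier it is that the experiment selects which animals get measured. Here the mice reaching day 21 could be those in which the antibody worked least well. If they were protected, you might wrongly dismiss macrophages.

Even your first experiment is exposed. Unvaccinated CCR2 knockouts can die with intestinal bleeding as larvae emerge on days 7–9, although vaccinated knockouts survive and clear the worms. With broader depletion by clodronate, more than half of even vaccinated mice may be lost. Defective repair is a possible reason, but unproven, and for your antibody and strain the risk is a suspicion that needs checking.

Pilot the knockouts, then run a separate small antibody pilot with unvaccinated, vaccinated and uninfected mice. The last should reveal harm from depletion alone. Settle humane endpoints beforehand, watch closely on days 6–10, examine casualties for bleeding, and confirm depletion in the intestine. If there are losses, sample matched groups on days 5–6 for establishment and recruitment. Build the late analysis around vaccinated mice with and without depletion, show survival alongside, and flag counts from a few survivors as potentially biased.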